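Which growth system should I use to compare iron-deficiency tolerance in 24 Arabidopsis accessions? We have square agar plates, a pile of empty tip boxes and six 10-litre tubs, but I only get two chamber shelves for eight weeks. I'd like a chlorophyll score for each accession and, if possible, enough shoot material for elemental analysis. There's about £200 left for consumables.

I'd use the six tubs, as three control and three low-iron, because they will give you enough shoot for both measurements. Put two plants of every accession in each tub, in random positions, with both treatments on each shelf. Check first that the lids take 48 plants about 4 cm apart.

Stratify seeds for three days, then germinate twice as many as you need on cut tubes or tips filled with 0.7% agar, using the tip boxes as nurseries. Transfer at about two weeks to aerated quarter-strength Hoagland with 20 µM Fe-EDTA and 1 mM MES at pH 5.8. Keep manganese and zinc at full strength, since iron-starved plants take up more of both, which seems to cause part of the yellowing. A week later, rinse the roots and withdraw iron from three tubs. Change solutions weekly and harvest after 10 to 14 days, which leaves time for a failed sowing.

Measure chlorophyll in weighed young leaves using 80% acetone, and express each accession as a percentage of its own control. Rinse, dry and pool the remaining shoots by accession and tub, aiming for at least 10 mg dry weight. Get an analysis quote early, since £200 is unlikely to cover 144 samples, but dried material keeps well.

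If the tubs don't fit, use foil-wrapped tip boxes throughout, at the cost of more topping up. Crowding can weaken chlorosis, so give every plant the same volume, ideally at least 100 ml. Plates are better for a quick chlorophyll-only screen, but yield little tissue, and iron in the agar can mask deficiency.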